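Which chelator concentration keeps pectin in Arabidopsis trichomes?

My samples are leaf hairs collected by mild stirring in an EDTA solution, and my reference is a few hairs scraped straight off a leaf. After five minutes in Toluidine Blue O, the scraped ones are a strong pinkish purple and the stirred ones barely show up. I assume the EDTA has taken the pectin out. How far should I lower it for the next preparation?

Leave the stirred hairs in the stain for a full hour before you change the EDTA. Gently released trichomes are usually pale at five minutes and turn pinkish purple later. Scraping, like vortexing with beads, probably injures the wall and speeds dye entry. This is an inference rather than a demonstrated mechanism, but your darker reference is no evidence of better pectin retention.

Move the hairs into phosphate-buffered saline and pipette 20 µL through a trimmed tip. An equal volume of 0.02% (w/v) aqueous dye gives 0.01% final. Put the tube in a dark drawer for at least 60 minutes, then mount in water and view by bright field. Before making counts, sample at 5, 30, 60 and 120 minutes, and settle on one duration beyond which neither preparation gains stained cells.

Give a spare portion Ruthenium Red as well. Red walls alongside pale Toluidine Blue mean that your staining conditions still need work. Only weakness in both, despite the longer wait, points toward depletion. Confirming that, or excluding a partial loss, takes chemical analysis.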